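Glance at week-old blood cell cultures and you might decide that low oxygen boosts interferon production by natural killer cells. Yet on day three it suppresses production. The order flips later, probably because the control cells divide and lose output. Whenever cultures keep changing after an initial effect, the final comparison can point the opposite way.

Now consider a problem in drug development.

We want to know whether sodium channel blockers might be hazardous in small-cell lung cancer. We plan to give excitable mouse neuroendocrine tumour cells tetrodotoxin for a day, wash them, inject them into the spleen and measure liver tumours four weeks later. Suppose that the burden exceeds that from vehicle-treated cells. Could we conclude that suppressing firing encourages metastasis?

Again, one late reading stands in for weeks during which the initial effect could turn around. The silent day corresponds to the early interferon deficit, and the liver to the week-old culture. Here, though, the change is probably in the treated cells, which compensate for silence and become hyperactive when freed. Washout is known to raise their activity marker phospho-CREB and their liver burden. We would be blaming inhibition for what may be stimulation.

Tumours need time, so we cannot simply look sooner. We must keep inhibiting. Tetrodotoxin is too toxic systemically, so express the chloride channel PSAM4-GlyR in the cells and dose its ligand, uPSEM817, from injection onward. Verify that it suppresses firing, and compare cells with and without the channel, each given ligand or vehicle.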